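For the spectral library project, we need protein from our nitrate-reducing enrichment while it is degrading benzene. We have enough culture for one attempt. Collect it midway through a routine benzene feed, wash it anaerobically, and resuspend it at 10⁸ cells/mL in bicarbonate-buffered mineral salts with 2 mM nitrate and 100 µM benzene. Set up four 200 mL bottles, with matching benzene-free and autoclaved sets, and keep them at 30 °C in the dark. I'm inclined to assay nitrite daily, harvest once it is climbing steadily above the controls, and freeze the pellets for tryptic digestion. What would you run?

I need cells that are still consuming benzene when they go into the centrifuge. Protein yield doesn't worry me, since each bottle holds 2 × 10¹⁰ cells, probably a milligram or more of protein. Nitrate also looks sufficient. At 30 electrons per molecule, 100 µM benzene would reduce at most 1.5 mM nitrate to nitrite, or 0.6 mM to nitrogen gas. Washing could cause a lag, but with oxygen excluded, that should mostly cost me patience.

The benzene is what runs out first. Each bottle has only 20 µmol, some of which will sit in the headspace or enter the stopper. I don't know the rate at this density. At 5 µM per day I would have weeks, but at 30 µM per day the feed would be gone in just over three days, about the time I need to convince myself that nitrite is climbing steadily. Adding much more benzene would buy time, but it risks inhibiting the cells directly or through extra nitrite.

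Would the nitrite curve show me that the feed was still being used? That depends on what else the cells have to oxidize, and here they have very little. They are washed and suspended in mineral salts, with benzene as the only added organic donor, while their reserves are matched in the benzene-free bottles. A widening gap between those sets should therefore reflect benzene metabolism, and it should level off as the feed runs out. The proposed cue is the climb itself, which comes before that plateau. I don't need to convert nitrite into an exact amount of benzene, and a spectral library only needs the enzymes to be present.

I'll set up all three sets as described and assay nitrite from time zero, then daily. In case the feed goes quickly, I'll add a same-day reading if the first rise is steep. As soon as successive readings show a steady climb above the controls, I'll chill the bottles, pellet the cells and freeze them for digestion.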